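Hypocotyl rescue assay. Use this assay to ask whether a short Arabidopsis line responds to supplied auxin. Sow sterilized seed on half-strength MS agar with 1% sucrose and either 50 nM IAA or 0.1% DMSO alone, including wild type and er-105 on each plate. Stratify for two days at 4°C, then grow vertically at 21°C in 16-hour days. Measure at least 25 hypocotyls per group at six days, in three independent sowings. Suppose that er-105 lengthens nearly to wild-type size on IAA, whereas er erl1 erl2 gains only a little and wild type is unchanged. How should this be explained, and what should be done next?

The IAA starts at 50 nM in the agar, where some will degrade under light in MS medium. Of the portion absorbed, some stays in the root, some is conjugated or oxidized, and only part reaches the hypocotyl. The effective dose is therefore uncertain and probably declines over the six days. Losses large enough to invalidate the assay would have prevented rescue, however, and er-105 shows that enough active hormone arrived.

Once in the tissue, excess auxin could inhibit elongation, partly through ethylene. To distort the comparison, that inhibition would have to be substantial at this dose. Although 50 nM can shorten roots, it is low for inhibiting light-grown hypocotyls, and here wild type is unchanged while er-105 lengthens. General growth suppression does not fit. Hypersensitivity confined to the triple mutant is possible, but nothing suggests it.

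The final step converts hormone into cell expansion and measured length. Here the triple mutant could fall short because it has a larger auxin deficit, delivers or senses auxin poorly, or has too few cells or limited capacity to expand them. One dose cannot separate these explanations.

The best reading is that er-105 responds to supplied auxin and that its short hypocotyl largely reflects insufficient auxin supply or activity, while wild type already has enough. The weak rescue of er erl1 erl2 fits overlapping roles for ERL1 and ERL2, whose additional loss leaves a defect that 50 nM cannot overcome. Rescue alone does not prove reduced biosynthesis. Next, run an IAA series from roughly 10 nM to 1 µM with matched DMSO and all three genotypes sharing plates, confirming the triple mutants by genotype because they come from segregating parents. Measure cell length and number, along with free IAA or a DR5 reporter. Fuller rescue at higher doses would favour a deeper supply deficit, whereas a low plateau would favour impaired response or growth capacity.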